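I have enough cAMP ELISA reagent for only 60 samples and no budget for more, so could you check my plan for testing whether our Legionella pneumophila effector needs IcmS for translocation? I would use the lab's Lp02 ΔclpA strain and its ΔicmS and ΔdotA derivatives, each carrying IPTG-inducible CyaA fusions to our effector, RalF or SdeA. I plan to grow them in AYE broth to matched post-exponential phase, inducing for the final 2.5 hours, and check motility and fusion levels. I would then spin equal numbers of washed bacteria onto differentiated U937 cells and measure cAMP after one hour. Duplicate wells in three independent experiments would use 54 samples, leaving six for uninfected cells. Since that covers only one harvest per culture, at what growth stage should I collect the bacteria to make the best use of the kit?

CyaA makes appreciable cAMP only when it reaches calmodulin in the host cytosol, so a strong signal above your ΔdotA background is good evidence of delivery. A weak signal in ΔicmS is harder to read, because it could mean either that your effector needs IcmS or that the whole secretion machine is working poorly.

That is where growth stage could matter. Legionella becomes most infectious after exponential growth, which favors your planned harvest. But IcmS and IcmW also bind the coupling protein DotL, and without them DotL becomes vulnerable to the ClpAP protease as cultures enter stationary phase. In an ordinary Lp02 background, a late harvest could therefore lower cAMP through loss of DotL, and you might be tempted to collect earlier. Your strains all lack ClpA, though, so I expect DotL to be preserved, and that reason for harvesting early falls away.

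You also have the right controls to see whether this holds. RalF needs the machine but has little need for IcmS, so it should stay near the parental level in ΔicmS, while SdeA should drop substantially. If your effector drops with SdeA while RalF holds up, a general secretion defect is an unlikely explanation. The same comparison covers a strain difference in host cell contact or damage, since either should affect RalF too.

Less fusion protein would also mean less cAMP, and an effector might be unstable without its chaperone, but you are already checking fusion levels. Your motility check should catch a culture that has lagged in switching to the infectious state, and spinning the bacteria down reduces the influence of swimming on contact. Any cAMP the U937 cells make on their own or in response to bacteria is accounted for by the uninfected and ΔdotA wells.

Splitting the kit across two growth stages would cost you controls or independent repeats, and both are worth more here. Three experiments should reveal a strong dependence, although a slight one may remain uncertain. I am fairly confident you have the best use of your 60 samples, so collect at matched post-exponential phase, when the cultures are motile, and run it as planned.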